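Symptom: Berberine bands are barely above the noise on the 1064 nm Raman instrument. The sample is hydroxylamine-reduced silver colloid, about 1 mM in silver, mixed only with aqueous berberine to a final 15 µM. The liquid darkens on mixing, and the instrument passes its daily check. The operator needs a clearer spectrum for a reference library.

The usual remedy is more berberine to saturate the surface, but berberine also determines which aggregates form, and excess weakens the signal. Expect a sharp maximum near 1 µM, severalfold less at 10-100 µM and nothing at 0.1 µM.

Add one volume of 20 µM stock to nineteen of fresh colloid and measure immediately. This optimum is approximate, so compare nearby doses, seeking the strongest extinction band around 700 nm. Darkening alone proves little because overdosed silver also aggregates, and monolayer calculations are too uncertain to find the peak.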